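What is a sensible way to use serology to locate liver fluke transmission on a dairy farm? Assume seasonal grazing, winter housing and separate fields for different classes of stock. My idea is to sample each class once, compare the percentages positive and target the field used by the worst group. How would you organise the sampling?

Follow animals that start the season negative. A single survey can point to the wrong field, because cows can remain positive years after their last grazing, probably through untreated flukes surviving from heifer days. This is known in some heavily infected, mainly Holstein herds in Denmark, and the following steps will check it on your farm.

1. Work out where every age group has grazed and what treatment it received, including before first calving and while dry.
2. Test before turnout, and select plenty of untreated, seronegative cows and heifers. Cover any dry-cow field.
3. Retest about four weeks after housing, allowing antibodies to develop.
4. Trace each new positive's exposure since her negative test. Blame the milkers' field only after excluding dry-period grazing, fresh forage and other sources.

Don't substitute antibody strength or faecal results for the second test, as they cannot date infection alone.

Where heifers alone convert, begin by trying grazing changes and treatment in that group, and keep monitoring negative cows. Where cows convert as well, bring them and their fields into the programme.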